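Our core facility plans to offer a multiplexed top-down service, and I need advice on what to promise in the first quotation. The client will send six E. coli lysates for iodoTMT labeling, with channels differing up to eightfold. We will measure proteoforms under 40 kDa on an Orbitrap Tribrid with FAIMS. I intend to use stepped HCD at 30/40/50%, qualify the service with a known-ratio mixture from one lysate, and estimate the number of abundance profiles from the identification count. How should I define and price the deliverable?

Base the quotation on quantified proteoforms, meaning those with cysteine and all six reporters. The identification count would greatly overstate what you can deliver. Cysteine-free proteoforms are never tagged, and your proposed scan gives complete reporters for only about a quarter of the rest. Your qualification mixture would still look good, since the ratios that remain fall near their true values.

1. Make two MS2 scans per precursor the service default, with 25% CID supplying the identification and 80% HCD supplying the reporters. The stepped scan's shortfall is likely to stem from weak reporter release at sequencing energies. With the two scans, the client gets about double the abundance profiles from a list of identifications about 30% shorter, and you have no added preparation to charge for.

2. Before quoting, run one pool at the client's expected ratios with each scheme. Compare how many proteoforms are quantified and what fraction of cysteine-containing identifications they represent. Revert to the stepped scan if it quantifies as many, or if the client mainly wants identifications.

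3. If neither scheme performs well, investigate the faintest channels, column loading and labeling before committing to a number.

4. Draft the budget on about 60% of cysteine-containing identifications being quantified, which is around a quarter to a third of all identifications. Apply those fractions to the two-scan identification count, because using the larger stepped count would inflate the promise. Replace the estimate with your own count once you have it, as yours may be higher.

5. Limit the offer to this type of sample. Require a pilot for larger proteoforms, another instrument type or amine-directed tags, and leave your peptide services on their established methods.

Price this job for 25% CID plus 80% HCD, list identified and quantified proteoforms separately, and commit only to the number of complete profiles that your test pool supports.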